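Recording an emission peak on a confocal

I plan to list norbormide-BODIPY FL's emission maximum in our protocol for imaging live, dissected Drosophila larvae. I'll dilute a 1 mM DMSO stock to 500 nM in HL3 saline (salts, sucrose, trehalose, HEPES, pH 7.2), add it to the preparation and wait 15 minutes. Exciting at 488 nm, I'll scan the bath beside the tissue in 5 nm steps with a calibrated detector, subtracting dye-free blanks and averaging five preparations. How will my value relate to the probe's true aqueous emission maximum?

Your value should match the true aqueous emission maximum to within a few nanometres, and will probably lie at roughly 510 to 515 nm.

The probe that you are measuring is in an essentially aqueous environment. Diluting the stock 2,000-fold leaves only 0.05% DMSO, and BODIPY FL emission is quite insensitive to polarity and pH, so neither that trace of solvent nor the salts, sugars and buffer in HL3 should move the peak appreciably.

The tissue will take up some of this lipophilic probe during the 15 minutes, and membrane-bound dye can emit at slightly longer wavelengths. However, the confocal pinhole rejects most light from outside the spot of bath that you are scanning. Uptake will therefore lower the height of your peak without changing its position. Reabsorption of emitted light is also negligible, since 500 nM dye has an absorbance of roughly 0.04 over a centimetre, and your light path is much shorter than that.

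The calibrated detector accounts for wavelength-dependent sensitivity, while the blanks remove background from the saline and preparation. Excitation at 488 nm is far enough below the peak to let you record its maximum. The main limit on precision is the 5 nm step, which locates the peak to about 2 or 3 nm either way. You can list the result as the emission maximum in HL3 at pH 7.2, giving the excitation wavelength and step size alongside it.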